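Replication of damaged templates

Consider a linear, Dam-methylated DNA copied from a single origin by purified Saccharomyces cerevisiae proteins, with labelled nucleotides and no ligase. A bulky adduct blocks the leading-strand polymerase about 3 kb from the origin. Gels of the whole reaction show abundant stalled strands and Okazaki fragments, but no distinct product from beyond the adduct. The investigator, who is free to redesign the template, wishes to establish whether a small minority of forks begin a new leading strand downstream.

Begin by placing unique sites for three duplex-specific restriction enzymes at staggered positions, about 20, 50 and 85 nucleotides beyond the adduct. A site within a single-stranded gap escapes cleavage, which allows re-primed daughters to be enriched. Clustering sites beside the lesion seems safer for short gaps, but lagging-strand daughters can also survive there and inflate the result. The outer sites remove nearly all of them, while re-priming gaps can be long enough to escape all three enzymes.

The remaining steps are as follows.

1. Leave several kilobases, here 5 kb, after the adduct. Daughters unwound without restart then run ahead of full-length DNA, whereas with a short tail they comigrate.
2. After replication, cut near the origin to give leading strands a common end.
3. Electroelute full-length DNA from a native gel.
4. Digest three aliquots with DpnI, which destroys unreplicated template. Add the nearest enzyme to the first, the nearest two to the second, and all three to the third.
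5. Separate each digest in a native and then a denaturing dimension. The stalled strand measures from the origin-proximal cut to the adduct, here about 3 kb. The restart strand measures 5 kb minus the gap. Keep these sizes distinct. Okazaki fragments, a few hundred nucleotides long, mark contamination.
6. Select the shortest window whose resistant full-length band lacks Okazaki fragments but retains both leading-strand products.
7. Confirm that both products disappear with undamaged DNA and without an essential origin-firing factor, since replication-independent labelling also yields full-length signal.

Cleavage at a distant downstream site proves little, because lagging-strand daughters are duplex there as well.

The recovered signal is a lower bound, since gaps ending before the outermost site used are lost. The distances have only qualitative support from one system, so repeat the digest series for each new primase. Reduced salt with polymerase delta present may also lessen contamination, for unknown reasons.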